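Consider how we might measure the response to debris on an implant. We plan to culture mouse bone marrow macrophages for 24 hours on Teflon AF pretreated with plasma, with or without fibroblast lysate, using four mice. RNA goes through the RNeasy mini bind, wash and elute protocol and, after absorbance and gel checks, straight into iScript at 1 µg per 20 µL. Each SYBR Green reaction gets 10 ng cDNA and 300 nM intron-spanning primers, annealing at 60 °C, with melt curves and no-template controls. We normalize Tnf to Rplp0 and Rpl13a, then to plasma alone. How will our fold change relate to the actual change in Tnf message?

Our fold change should closely track the actual change in Tnf message at 24 hours, given similar amplification efficiencies and steady reference genes.

Because we include no DNase step, we might wonder whether genomic DNA adds to the signal. The column removes most of it, and intron-spanning primers either fail on what remains or give a longer product that usually shows in the melt curve. Ribosomal protein genes do have intronless pseudogenes, so it is worth comparing amounts. If DNA made up even 5% of our 10 ng input, we would have roughly 80 cells' worth, supplying at most a few thousand pseudogene copies. The RNA represents roughly a thousand cells, supplying hundreds of thousands of each reference transcript. That is a contribution of around one percent or less, similar in both conditions and well below the variation between mice.

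We therefore subtract the mean reference Ct from the Tnf Ct, subtract each mouse's plasma-only value, and run statistics on the four ΔΔCt values, reporting 2^(−ΔΔCt) as the response to lysate.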